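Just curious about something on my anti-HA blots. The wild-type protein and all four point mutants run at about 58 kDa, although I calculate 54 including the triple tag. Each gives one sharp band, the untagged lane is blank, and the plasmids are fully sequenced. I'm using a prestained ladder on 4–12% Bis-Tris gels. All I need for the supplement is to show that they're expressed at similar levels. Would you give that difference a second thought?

No, I wouldn't. An apparent 58 kDa for a predicted 54 is well within normal for SDS-PAGE. Prestained markers are approximate and shift with the buffer system, and triple HA tags often make proteins run a little slowly. With sequenced plasmids, a blank untagged lane and one sharp band at the same position for all five proteins, you can be confident in the identity.

For the supplement, show them on one blot with the untagged control, using an unsaturated exposure and a total protein stain or loading control. Mark the ladder positions and note in the legend that the protein is predicted at 54 kDa and migrates at about 58. If you want to put numbers on the similarity, quantify three independent lysates.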